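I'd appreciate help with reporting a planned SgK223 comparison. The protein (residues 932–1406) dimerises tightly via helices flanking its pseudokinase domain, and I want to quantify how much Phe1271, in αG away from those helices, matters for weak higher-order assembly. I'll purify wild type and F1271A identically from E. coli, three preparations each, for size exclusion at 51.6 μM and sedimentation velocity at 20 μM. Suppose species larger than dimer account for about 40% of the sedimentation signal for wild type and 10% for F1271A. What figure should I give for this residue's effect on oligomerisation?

Sedimentation velocity reports how much protein moves at each rate, so your percentages are approximately mass fractions. Replacing one phenylalanine barely changes the signal per molecule, and the two proteins are directly comparable at matched concentration.

The mutation could in principle reduce oligomers by breaking the core dimer, but that is unlikely for an αG substitution away from the helices holding a tight dimer together. It would also be visible, as a slower monomer species and later elution on size exclusion. If the mutant retains the dimer peak, you can set this aside.

Irreversible aggregates would also count as larger than dimer. They are unlikely to create a reproducible 30-point difference between identically purified proteins, although a few percent could be an appreciable part of the mutant's remaining 10%. If the residue made no contribution, you would expect similar distributions for both proteins.

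The main limit is that oligomer fraction depends on concentration and is not proportional to affinity. As a rough illustration, a simple dimer–tetramer equilibrium with 10 µM total dimer gives dissociation constants of about 18 and 160 µM, a ninefold change, while indefinite association gives about sevenfold. Rapid exchange would make those conversions less reliable, because the peaks would then represent reaction boundaries rather than separate species.

Report that F1271A reduces the signal from species larger than dimer from about 40% to 10% at 20 µM, which is a fourfold reduction (75%, or 30 percentage points), giving the buffer, temperature and spread across preparations. That supports a substantial role for Phe1271 in higher-order assembly. Treat size exclusion as qualitative support, since the sample dilutes on the column. If you also want an affinity or free-energy change, fit weight-average sedimentation coefficients across a concentration series.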